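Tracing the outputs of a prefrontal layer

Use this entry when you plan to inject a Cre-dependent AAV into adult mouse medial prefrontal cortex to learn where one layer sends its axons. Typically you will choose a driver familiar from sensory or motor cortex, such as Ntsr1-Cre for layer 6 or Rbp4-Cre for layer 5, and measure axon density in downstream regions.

A map named after its driver can credit axons to the wrong layer. Rbp4-Cre includes some layer 2/3 cells here. Ntsr1-Cre differs across labs, giving mainly corticothalamic layer 6 (listed as GN209) or accumbens-projecting layer 5a (GN220), the latter perhaps reflecting different gene expression in higher-order cortex.

1. Record the founder, so that your results can be compared with others.
2. Inject a reporter into deep prefrontal and motor cortex in two or three mice. Normal motor labeling argues against faulty mice or virus.
3. Immunostain the reporter, since native fluorescence misses fine axons and some somata.
4. Stain calbindin (2/3), Ctip2 (5b and 6) and FoxP2 (6), then count cells by layer. The gap between calbindin and Ctip2 identifies 5a.
5. Image accumbens and mediodorsal thalamus, since either alone can mislead. Repeat injections with under about 100 cells before scoring a target negative.
6. Keep the driver if layer and target match your aim. If Ntsr1-Cre misses layer 6, obtain FoxP2-Cre and return to step 1.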